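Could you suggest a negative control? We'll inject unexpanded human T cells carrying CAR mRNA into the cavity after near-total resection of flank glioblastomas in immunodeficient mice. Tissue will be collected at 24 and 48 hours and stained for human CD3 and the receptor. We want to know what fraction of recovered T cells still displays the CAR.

The customary choice, mock-electroporated cells, is biologically active, and an active reference can mask an effect by shifting the same readout. In bacteria, for instance, the sugar that induces gene silencing can itself lower the target's activity, leaving little knockdown to measure. In your model, unexpanded mock cells can eventually clear roughly 80–100% of tumors, so an efficacy study should rely on burden during days 2–8, perhaps with briefly expanded cells.

Your readout, however, is receptor staining. However well mock cells kill, they have no CAR mRNA and cannot make the receptor. Use same-donor mock cells, injected and recovered identically, to set the gate at each time, and report the positive fraction of live human T cells.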